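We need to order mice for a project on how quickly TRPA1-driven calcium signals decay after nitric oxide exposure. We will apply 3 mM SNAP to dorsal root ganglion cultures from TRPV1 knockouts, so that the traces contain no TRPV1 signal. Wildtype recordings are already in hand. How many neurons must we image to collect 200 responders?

Base the order on a pilot in the knockout itself, measuring amplitudes and responder fractions.

To see why, let f be the wildtype fraction responding through TRPA1, s the proportion of those still crossing threshold after TRPV1 deletion, and b the background rate in double knockouts. The observed rate is approximately p = sf + b. Collecting k responders takes k/p cells, but collecting k genuine ones takes k/(p − b).

Borrowing the wildtype rate, roughly a quarter, assumes s = 1 and suggests 800 neurons. However, TRPV1 seems to support TRPA1 sensitivity, and with SNAP, s can approach zero even while mustard oil works. At p near one in a hundred, you need 20,000 neurons. Since b is similar, nearly everything collected could be background.

If p is close to b, budget for wildtype cells under 1 µM BCTC, which largely spares TRPA1 responses. Alternatively, test knockout sensitization with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes.

Measure s yourself, because support is limited and laboratories differ. With lidocaine or hemin, many responders remain.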